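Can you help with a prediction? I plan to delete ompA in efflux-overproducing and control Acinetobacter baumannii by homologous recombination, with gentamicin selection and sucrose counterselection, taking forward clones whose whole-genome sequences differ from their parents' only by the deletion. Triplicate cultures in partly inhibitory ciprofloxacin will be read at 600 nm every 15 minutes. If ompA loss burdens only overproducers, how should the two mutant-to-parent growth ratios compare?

Each ratio compares a deletion mutant with its own parent, so the baseline growth and resistance of that background are largely accounted for. The question is whether anything besides ompA loss could separate the ratios.

One candidate is a mutation acquired during construction. Gentamicin can select changes in efflux regulation, and an envelope defect can favour suppressors. Either could alter growth in ciprofloxacin enough to mislead. Here, however, only clones whose genomes differ from their parents' by the deletion alone go forward. A confounding change would have to escape sequencing or take over during the brief subsequent culture, and also have a substantial effect. That is unlikely with cultures started from the verified stocks.

Another candidate is the optical reading. Loss of OmpA can alter shape or clumping, and ciprofloxacin can elongate cells, so absorbance may not track cell number exactly. Effects shared by both mutants would move both ratios in the same direction. Erasing or reversing the comparison would require a background-specific optical change as large as the growth defect, and nothing given suggests one.

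The ciprofloxacin concentration affects the interpretation. A dose that partly inhibits the overproducer will probably be higher than one that partly inhibits the control, so a selective burden could reflect weakened drug exclusion as well as a cost of carrying extra pumps. Drug-free cultures would help distinguish those mechanisms, but both predict the same ordering under the stated assumption.

If ompA loss burdens only overproducers, their mutant-to-parent growth ratio should be below 1, while the control ratio should be close to 1. The overproducer ratio divided by the control ratio will therefore also be below 1, by an amount that depends on the size of the burden. The comparison should use the same measure for both pairs, such as area under the growth curve over a fixed interval.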